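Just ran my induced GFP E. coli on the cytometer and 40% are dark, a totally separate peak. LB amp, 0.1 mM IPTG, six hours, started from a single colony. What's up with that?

Most likely the dark cells have lost the plasmid. Beta-lactamase clears ampicillin, often before you induce, and cells freed from making GFP then outgrow the rest, even from a single colony.

The next candidate is all-or-none induction, since at lowish IPTG, cells with more LacY permease take up more inducer. Third, especially in a T7 strain, are mutants that keep the plasmid but shut down expression. Dead cells or debris can also look dark, so check your gate against a buffer blank and add propidium iodide.

To tell them apart, plate equal dilutions on LB with and without amp, ideally after sorting the dark peak, as induced cells plate poorly. Many fewer colonies on amp means plasmid loss. If the dark cells are resistant, regrow a few and induce with 1 mM IPTG. Turning green points to uneven induction, while staying dark points to mutation.

Next time, use a fresh transformant, 100 µg/mL carbenicillin and 0.5% glucose in the starter. Spin it down and resuspend in fresh medium without glucose before diluting 1:100. Induce at OD 0.5 with 0.1 and 1 mM side by side, and sample at two, four and six hours with an uninduced control. A dark fraction that grows over time indicates takeover, in which case harvest earlier or move to a lower-copy kanamycin vector. On a T7 plasmid, a weakly expressed amp marker (selected at 20 µg/mL) can also delay loss, though it may not raise yield. That probably reflects lower burden rather than longer selection, so check whether the gain persists without amp.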